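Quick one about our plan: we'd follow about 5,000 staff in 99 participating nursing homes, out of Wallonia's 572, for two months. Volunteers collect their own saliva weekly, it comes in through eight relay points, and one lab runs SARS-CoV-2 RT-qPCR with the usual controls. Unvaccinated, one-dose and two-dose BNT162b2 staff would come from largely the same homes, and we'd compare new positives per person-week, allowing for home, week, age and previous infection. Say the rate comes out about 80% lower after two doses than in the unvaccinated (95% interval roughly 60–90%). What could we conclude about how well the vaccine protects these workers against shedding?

Following the virus from mouth to result, I first see that it has to be in saliva on collection day. Weekly sampling will miss some brief episodes, and if vaccination shortens shedding, more will be missed in vaccinated staff. That matters for a claim about all infections, but shorter shedding is itself part of the benefit being measured. Even missing an extra quarter of vaccinated episodes would only turn 80% into about 73%.

Next, I wonder about RNA lost through poor collection or delays at the relay points. Both groups share homes, transport and a laboratory, so losses should be similar. To create a fivefold difference, they would have to hide four in five vaccinated positives selectively, which is implausible.

Finally, positives become rates among volunteers who chose whether to be vaccinated. Adjusting for home, week, age and previous infection covers the main differences, and remaining differences in behaviour are unlikely to approach fivefold.

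I would conclude that two doses are associated with about 80% less newly detectable salivary shedding, plausibly 60–90%, and that this very likely reflects substantial vaccine protection in these workers, over this period and against the variants then circulating. Reduced transmission is a reasonable inference, although RNA detection does not measure it directly.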